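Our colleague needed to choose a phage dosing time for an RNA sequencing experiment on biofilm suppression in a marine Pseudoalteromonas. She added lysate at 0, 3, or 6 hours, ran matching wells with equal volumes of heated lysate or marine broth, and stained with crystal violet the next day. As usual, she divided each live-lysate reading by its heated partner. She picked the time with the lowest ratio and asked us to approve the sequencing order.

Recalculate before ordering. Heated lysate can itself thicken biofilm, so the lowest ratio might mark a time when live phage suppressed nothing, or even stimulated attachment. Within each experiment and dosing time, divide the blank-corrected live mean by the marine broth mean, and choose a time when this ratio is reliably below one. Evaluate heated lysate as another treatment, also divided by broth. Not every lab finds that it has an effect, so let that second ratio show whether her original choice was skewed.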